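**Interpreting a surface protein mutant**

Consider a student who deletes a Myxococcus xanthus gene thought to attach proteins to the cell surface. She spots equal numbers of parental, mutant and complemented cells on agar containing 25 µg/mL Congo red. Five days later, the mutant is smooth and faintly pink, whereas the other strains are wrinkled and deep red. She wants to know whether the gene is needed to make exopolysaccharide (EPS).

Her plate cannot decide the matter. Congo red is toxic enough at staining concentrations to restrict some envelope mutants, which may look pale despite making normal EPS. Complementation would correct either defect.

She should first measure survival by plating tenfold dilutions, in triplicate, on 1.5% agar with and without the dye. Plating efficiency is the viable count per mL with dye divided by that without. Parental efficiency divided by mutant efficiency gives fold sensitivity. Dilution matters because crowded spots can mask substantial killing.

She should then assess EPS independently on separate 0.5% agar plates containing calcofluor white (50 µg/mL) or trypan blue (20 µg/mL). After five days at 33°C, growth should be comparable and a known EPS-deficient strain should stain poorly. An inhibitory stain must be used at a lower concentration.

Weakness in several stains despite comparable growth supports reduced EPS. Low survival with normal alternative stains supports Congo red sensitivity without a detectable EPS defect. The two can coexist, and these qualitative stains may overlook small changes.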